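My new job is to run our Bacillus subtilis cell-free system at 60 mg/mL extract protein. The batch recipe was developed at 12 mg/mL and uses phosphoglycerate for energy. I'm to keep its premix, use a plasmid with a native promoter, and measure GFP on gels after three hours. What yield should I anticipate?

Every concentration in that premix was chosen with a fifth as much lysate present. Settings tuned at one loading can be wrong at another, since what counts may be the balance between components.

In E. coli extract, the best nucleoside triphosphate (NTP) level rises with protein concentration, and dense reactions on the ordinary dose can yield far less than dilute ones. The mechanism is unresolved, so for Bacillus I can only suspect a drop. If one comes, I could wrongly decide that this lysate can't be used concentrated.

Two to three times the usual NTPs recovers much of the loss in E. coli, despite high doses inhibiting dilute extract. I'll therefore cross 12 and 60 mg/mL with one, two and three times our NTPs, going toward six if yield keeps climbing. If Bacillus behaves similarly, the peak should lie further up at 60 mg/mL. I'll retune magnesium there and repeat on a separate day before quoting a yield.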